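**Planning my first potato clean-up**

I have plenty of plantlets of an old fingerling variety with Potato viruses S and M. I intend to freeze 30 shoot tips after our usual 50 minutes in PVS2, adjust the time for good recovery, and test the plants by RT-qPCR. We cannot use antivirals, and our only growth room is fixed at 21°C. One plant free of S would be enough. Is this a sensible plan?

Expect that plan to give plants that still have S. Tuning for recovery won't remove it, and neither will shortening the exposure. Ribavirin or heat before freezing would be much better, but you can use neither.

That leaves comparing your usual time with 135 minutes, using far more tips. The long exposure gives roughly one clean plant per 60 tips, a figure resting on very few plants. You will lose at least 95%, and some regenerants will stay infected, so 30 tips could easily yield nothing. Limited evidence suggests that compromising at 90–120 minutes fails.

Preculture 1 mm apical tips in 0.3 M sucrose for 24 hours and 0.7 M for 16 hours. Apply PVS2 at 22°C, then freeze on foil in liquid nitrogen for an hour. Thaw in 1.2 M sucrose prewarmed to 40°C, leaving them 20 minutes at room temperature. After a night on 0.6 M sucrose, move them to recovery medium, keeping them dark for a week.

Test at three months and retest negatives after three months under glass. Keep your usual time if it gives clean plants. If only 135 minutes does, scale that up, and if neither does, cut more tips.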